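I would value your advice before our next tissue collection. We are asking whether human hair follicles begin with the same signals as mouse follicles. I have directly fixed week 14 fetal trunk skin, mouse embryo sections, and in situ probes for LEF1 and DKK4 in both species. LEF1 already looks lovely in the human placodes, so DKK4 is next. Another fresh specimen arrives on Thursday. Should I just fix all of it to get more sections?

Keep some alive, because you will probably have a negative result to defend. Despite expressing LEF1 and other WNT targets, native human placodes show only background DKK4 staining. Your mouse slides cannot validate the human probe, and an RT-PCR band could reflect mere traces.

Divide Thursday's skin into three. Fix one piece immediately, since culture itself raises DKK4. Put the others on filters in DMEM with 5% fetal bovine serum at 37°C. Give one 250 ng/mL WNT3A plus 500 ng/mL RSPO2 and the other vehicle, then fix after about 20 hours.

Stain all three beside mouse skin, using each species' own probe. Include EDAR or SHH on the native tissue to establish placode identity and RNA quality. Anticipate strong DKK4 in mouse, none visible in native human skin, a little with vehicle and much more after stimulation.

That pattern justifies writing "below detection in native placodes". Should the stimulated piece fail too, sort out the probe and ligands before interpreting anything. The supporting evidence is still slim, and a blank excludes neither brief expression nor a function.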